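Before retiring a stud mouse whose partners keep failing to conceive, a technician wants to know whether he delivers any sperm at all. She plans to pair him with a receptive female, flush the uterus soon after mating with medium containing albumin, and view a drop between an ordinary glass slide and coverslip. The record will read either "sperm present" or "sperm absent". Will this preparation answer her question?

The sperm in the drop fall into two classes, so the total is N = free + attached. Albumin does not stop most fresh ejaculated mouse sperm from anchoring to glass by their heads. A mean straight-line velocity would therefore shrink roughly in proportion to the fraction that stays free, which is why swimming assays call for trying an agarose coating. Her question, however, is only whether N exceeds zero. Moving a cell from one class to the other leaves N unchanged. She should use the ordinary slide, focus through the drop including both glass faces, and record any sperm as present.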